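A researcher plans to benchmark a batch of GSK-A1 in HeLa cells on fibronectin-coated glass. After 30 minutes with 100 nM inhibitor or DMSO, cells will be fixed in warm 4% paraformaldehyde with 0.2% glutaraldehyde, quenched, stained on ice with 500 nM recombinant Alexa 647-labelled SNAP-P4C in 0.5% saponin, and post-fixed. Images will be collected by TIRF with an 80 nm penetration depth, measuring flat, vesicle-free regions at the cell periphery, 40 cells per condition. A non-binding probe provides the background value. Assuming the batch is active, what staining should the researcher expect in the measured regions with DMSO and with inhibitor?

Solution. Start with what the measurement reports. P4C binds PI4P, and GSK-A1 inhibits PI4KIIIα, the kinase that supplies most plasma membrane PI4P. That pool is continually consumed by transfer to the endoplasmic reticulum, where Sac1 degrades it, and by conversion to PI(4,5)P2. Turnover takes minutes, and 100 nM is well above the inhibitor's low nanomolar potency, so half an hour should allow substantial depletion.

Next, ask whether other pools could hide that loss. The Golgi and endosomes make PI4P using other kinases, and saponin could give the probe access to them. However, an 80 nm evanescent field strongly favours the basal membrane, and the chosen regions are peripheral and free of vesicles. An occasional unresolved endosome might add a little signal, but hardly enough to mask the response. Fibronectin helps by keeping the membrane close to the glass, and because resting cells largely maintain PI(4,5)P2 during brief inhibition, wholesale detachment is an unlikely source of false dimming.

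Then consider whether the lipid survives staining. Aldehydes do not fix PI4P directly, and 0.5% saponin might seem harsh. Here, though, glutaraldehyde stabilises the surrounding proteins, staining on ice limits membrane disruption, and post-fixation holds the bound probe in place. These conditions suit plasma membrane phosphoinositides. Glutaraldehyde fluorescence is quenched, weak in the far red, and included in the non-binding probe's background value.

Finally, the probe could distort the result if it shielded PI4P from turnover, as a strongly expressed biosensor can. Since it is added after fixation, it cannot protect the lipid during treatment. It is also supplied in excess from solution, so internal membranes should not compete it away from the surface.

The researcher should therefore expect clear, fairly even staining well above background in DMSO regions, perhaps with some fine graininess, and a large fall towards the non-binding probe's level with inhibitor. The exact residual is uncertain, but the decrease is very likely to be obvious across 40 cells per condition. The benchmark can proceed as planned.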